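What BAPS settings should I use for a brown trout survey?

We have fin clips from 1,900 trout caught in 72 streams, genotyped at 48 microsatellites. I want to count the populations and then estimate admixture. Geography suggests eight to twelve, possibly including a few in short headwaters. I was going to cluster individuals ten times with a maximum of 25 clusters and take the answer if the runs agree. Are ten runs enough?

The maximum of 25 matters more than the number of runs. BAPS uses it to build the starting partition as well as to cap the answer. With 1,900 fish, a mildly distinct headwater population begins inside a large cluster and may never get out. Ten runs can all make that mistake, while finishing well under 25.

Here is what I would do.

1. Run clustering of groups first, with one group per stream. Ten runs at a maximum of 30 are a sensible start. Arranging 72 streams is a far easier search than arranging 1,900 fish.
2. Write down the highest log marginal likelihood (logML). This is your target. An arrangement of streams is also an arrangement of fish, and the score is analytical, so you can compare the two levels if the fish, loci and likelihood model are the same.
3. Do your planned individual runs. If their best logML is more negative than the target, they have missed the optimum. With a uniform prior, the odds favouring the stream solution are exp(logML_streams − logML_fish).
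4. Repeat at maxima such as 100, 300, 500 and 800, scripting the replicates across machines if necessary. Stop when you have reached or passed the target and further increases gain nothing. Levelling off beneath it doesn't count. You are asking for a finer start, and the final number of clusters can still be small.
5. If your version accepts a starting partition, also launch an individual search from the best stream solution. This can work with a modest maximum.
6. Take the top scorer, see whether the two routes place the same fish together, and then run admixture. Publish the maxima and both levels' scores.

Those particular maxima rest on little evidence, so follow your own logML values. If stocking has thoroughly mixed the streams, the target will be too easy, and you must rely on raising the maximum. Passing it never guarantees the global optimum, and a small cluster may just be siblings.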